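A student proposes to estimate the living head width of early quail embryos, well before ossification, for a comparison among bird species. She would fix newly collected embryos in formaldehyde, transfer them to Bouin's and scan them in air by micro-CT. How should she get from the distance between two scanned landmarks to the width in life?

If processing multiplies distances by k, scanned width equals k times living width. Hence living width = scanned width/k, and scans alone cannot supply k.

In early mouse heads, her protocol can give k around three quarters, though labs' results differ. For quail, that is a risk to test. Formaldehyde–glutaraldehyde shrinks mouse heads far less without ensuring shape in air, and distortion means no single k fits every distance.

She should try 4% formaldehyde with 5% glutaraldehyde, photograph six to ten submerged embryos fresh and after scanning, and divide by her measured k only if it is consistent and shape holds.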